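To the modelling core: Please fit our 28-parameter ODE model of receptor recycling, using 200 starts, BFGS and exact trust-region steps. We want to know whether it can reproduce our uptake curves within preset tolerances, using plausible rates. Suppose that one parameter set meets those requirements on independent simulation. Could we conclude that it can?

Reply: Your steps will follow approximate curvature as closely as possible, and so may follow its errors too. That is probably why exact steps can find fewer good fits per gradient evaluation than steps limited to the gradient and Newton directions. Findings vary between labs, so compare the two on matched starts if you ever need to measure search efficiency.

To mislead you, though, those lost starts would have to bear on your claim, and yours requires just one example. The optimizer may well waste runs, but a parameter set verified by simulation is valid however it was found.

So yes, you could conclude that the model can reproduce the curves. We will run it with exact steps, as requested.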